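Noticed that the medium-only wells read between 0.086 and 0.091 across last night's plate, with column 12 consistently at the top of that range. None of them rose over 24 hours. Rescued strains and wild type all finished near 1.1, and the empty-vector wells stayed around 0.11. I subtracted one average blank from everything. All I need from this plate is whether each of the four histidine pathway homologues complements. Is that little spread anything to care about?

No, that spread is harmless. A range of 0.005 is ordinary for a plate reader, and a slightly higher edge column usually reflects a small optical or volume difference. The blanks stayed flat, so there is no sign of contamination, and subtracting one average is fine when the gap between rescue and empty vector is about 200 times that spread.

Score each homologue that reached about 1.1 as complementing. You don't need to reanalyse or repeat the plate on account of the blanks.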